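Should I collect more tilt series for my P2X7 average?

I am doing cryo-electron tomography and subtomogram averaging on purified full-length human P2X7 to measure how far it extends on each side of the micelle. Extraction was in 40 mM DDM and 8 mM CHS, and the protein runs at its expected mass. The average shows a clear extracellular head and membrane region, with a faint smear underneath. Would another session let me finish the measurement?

Remake the sample before booking more time. That smear is where the cytoplasmic domains belong, and in human P2X7 their density weakens when extraction supplies too little cholesteryl hemisuccinate (CHS). The rest looks normal, and tomography inherits the same sample problem as single-particle imaging. Your 8 mM suits the rodent receptors. Keep DDM at 40 mM and raise CHS to about 17 mM during solubilization, sonicating the stock until it dissolves. Support for that amount is qualitative, so classify both preparations and compare their proportions of complete receptors.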